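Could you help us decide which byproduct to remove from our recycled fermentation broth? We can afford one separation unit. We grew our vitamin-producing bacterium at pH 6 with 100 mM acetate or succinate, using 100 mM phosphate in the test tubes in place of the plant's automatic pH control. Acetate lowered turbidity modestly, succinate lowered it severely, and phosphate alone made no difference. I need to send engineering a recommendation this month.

Most people would rank those turbidities and remove succinate. However, phosphate can be harmless alone yet magnify or reverse an acid's effect, so your ranking might not hold in the plant. Evidence across strains is scant, so check yours before buying. Run both acids and an acid-free control at 0, 10, 50 and 100 mM phosphate, measuring initial and final pH. Express each blanked turbidity as a fraction of the control sharing its phosphate level. If succinate stays worst throughout, recommend removing it. Otherwise, decide from cultures in plant medium under automatic titration.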